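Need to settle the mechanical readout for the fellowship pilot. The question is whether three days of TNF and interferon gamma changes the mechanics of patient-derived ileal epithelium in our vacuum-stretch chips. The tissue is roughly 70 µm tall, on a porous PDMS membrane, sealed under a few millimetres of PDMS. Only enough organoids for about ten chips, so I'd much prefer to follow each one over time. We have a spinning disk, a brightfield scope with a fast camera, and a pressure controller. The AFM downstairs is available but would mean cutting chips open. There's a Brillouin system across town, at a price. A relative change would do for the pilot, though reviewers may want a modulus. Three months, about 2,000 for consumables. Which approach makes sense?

I'd use the fast camera and pressure controller to follow recoil time in each intact chip. PDMS dominates static stretch, but a tall, mature epithelium can add enough damping to slow recoil, and damage can speed it up. This may not hold in every system, so spend the first two weeks testing sensitivity with mature Caco-2 chips.

1. Check that strain is linear in pressure, tracking membrane pores at five or so pressures up to about 10% strain. Hold until steady, vent abruptly, film for at least five seconds and fit an exponential for the time constant. Record each chip before seeding and a blank every session.
2. Measure repeatability across reconnections, then compare recoil before and after an hour's trypsinization with unchanged tubing. That difference needs to be several times your noise. Slow venting can mask it.
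3. If it's too small, try bulging the membrane with roughly 0.1 to 2 kPa between the channels and measuring deflection on the spinning disk. This bypasses the thick walls, but needs a tight barrier.
4. Run five treated and five vehicle chips, matched by donor, at 0, 24, 48 and 72 hours. Report recoil against each chip's cell-free value, alongside tissue height, permeability and junction imaging, since thinning could mimic junction damage.

Recoil won't give a modulus. For reviewers, cut some chips open at 72 hours and measure an apparent modulus by AFM on live tissue, using a 5 to 10 µm bead, and trypsinize the rest to confirm their baselines. AFM is also your fallback if neither live method is sensitive enough. I'd skip Brillouin, which reports a gigahertz longitudinal modulus strongly influenced by water content.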